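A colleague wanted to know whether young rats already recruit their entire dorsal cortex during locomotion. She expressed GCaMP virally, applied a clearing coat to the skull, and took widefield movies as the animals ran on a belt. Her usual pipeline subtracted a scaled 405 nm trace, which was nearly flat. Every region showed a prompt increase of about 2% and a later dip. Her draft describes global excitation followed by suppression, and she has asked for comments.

The light passed through intact skull, and every animal carried a calcium indicator, so nothing shows what running alone does to these images. Blood absorbs both excitation and emission light. In mice prepared this way, plain GFP can brighten quickly and then fade, and blood-related signals can reach a few percent. Constriction of overlying vessels may explain the brightening, but that is unconfirmed. Her flat violet trace cannot exclude it, because violet light penetrates and is absorbed differently. The evidence is narrow and comes from mice, so she needs to check her rats directly.

1. Use glass in place of the dorsal skull where feasible. This should remove much of the fast artifact, although the slow one will remain.
2. Most importantly, image GFP-only rats matched for age, viral expression pattern, surgery, optics and behavior. Any drug treatment must be repeated in them.
3. Apply identical processing, calculating ΔF/F = (F − F0)/F0 from baseline fluorescence F0. Compare onset-aligned traces by region at similar speeds.
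4. Check whether the corrected GFP traces are flat both early and late. If they are, the correction is reasonable. Otherwise, the residual estimates the artifact. Test any correction tuned on GFP data in held-out animals.
5. Subtract the GFP response from the GCaMP response, bootstrapping rats and then onsets. Differences in brightness and background make this approximate, so claim activity only where the excess is clear.
6. Prefer contrasts between conditions or cell types with matched movement, which should share much of the artifact. Confirm the central result with electrophysiology or two-photon imaging of somata.

The rise may well include real activation. For now, however, the draft should say that fluorescence increased and then declined, and that its neural contribution is undetermined because hemodynamic changes may have survived correction.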